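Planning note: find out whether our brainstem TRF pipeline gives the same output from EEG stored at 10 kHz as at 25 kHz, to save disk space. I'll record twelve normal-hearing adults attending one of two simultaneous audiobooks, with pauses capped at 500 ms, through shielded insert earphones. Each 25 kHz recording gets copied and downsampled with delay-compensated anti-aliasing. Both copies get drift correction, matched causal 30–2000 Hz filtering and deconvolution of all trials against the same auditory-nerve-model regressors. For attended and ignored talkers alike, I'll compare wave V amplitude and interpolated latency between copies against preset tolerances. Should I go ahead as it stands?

The first thing I could lose at 10 kHz is signal. The new Nyquist limit is 5 kHz, well above my 2000 Hz cutoff, and wave V carries most of its energy lower still. Anti-aliasing keeps higher-frequency noise from folding down, and compensating its delay removes the obvious source of a spurious latency shift. Samples will be 0.1 ms apart instead of 0.04 ms, which would matter if I simply picked the largest one, but I am interpolating a broad, smooth peak.

Could the processing itself behave differently? Causal filters delay the response, and digital versions designed at two rates will not have exactly the same phase near the upper cutoff. Mine are matched, so the discrepancy at the frequencies that shape wave V should be tiny. Drift correction and regressor alignment also have to work on a coarser grid, and deconvolution could carry a scale factor that depends on the rate. Yet any such difference would be a real consequence of running this pipeline on smaller files, which is exactly what my tolerances are there to catch.

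The listening task deserves a moment too. Two simultaneous talkers give smaller responses than one, and a weak peak can be unstable. However, both copies contain the same trials and the same physiological noise, so I am much better placed than in a comparison between sessions. Capping the pauses keeps the recording filled with useful speech. Whether attention affects wave V, or a listener drifts to the wrong story, is irrelevant here, because each response is compared with its own duplicate.

That leaves stimulus artefact, which could make the copies agree on something that is not neural. Shielding limits the pickup, and the acoustic delay of the inserts plus neural travel time puts wave V several milliseconds after it.

I am confident this comparison answers my storage question, and I expect the two rates to agree within sensible tolerances. I will go ahead as planned.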